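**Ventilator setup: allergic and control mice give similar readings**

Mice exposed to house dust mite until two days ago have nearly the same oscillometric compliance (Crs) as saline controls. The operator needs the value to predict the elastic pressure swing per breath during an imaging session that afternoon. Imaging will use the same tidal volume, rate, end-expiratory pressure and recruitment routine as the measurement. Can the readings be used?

Dust mite exposure can lower compliance by about a third on a full-range loop from degassed lungs while barely changing Crs. That matters when you are asking whether exposure has impaired the lung, because similar Crs values cannot establish normal compliance.

Here, however, you are predicting pressure during small breaths under the very conditions you measured. Crs describes exactly that, so no degassing is needed. Divide tidal volume by each animal's Crs to obtain the elastic pressure swing, and proceed with imaging under routine airway pressure monitoring.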